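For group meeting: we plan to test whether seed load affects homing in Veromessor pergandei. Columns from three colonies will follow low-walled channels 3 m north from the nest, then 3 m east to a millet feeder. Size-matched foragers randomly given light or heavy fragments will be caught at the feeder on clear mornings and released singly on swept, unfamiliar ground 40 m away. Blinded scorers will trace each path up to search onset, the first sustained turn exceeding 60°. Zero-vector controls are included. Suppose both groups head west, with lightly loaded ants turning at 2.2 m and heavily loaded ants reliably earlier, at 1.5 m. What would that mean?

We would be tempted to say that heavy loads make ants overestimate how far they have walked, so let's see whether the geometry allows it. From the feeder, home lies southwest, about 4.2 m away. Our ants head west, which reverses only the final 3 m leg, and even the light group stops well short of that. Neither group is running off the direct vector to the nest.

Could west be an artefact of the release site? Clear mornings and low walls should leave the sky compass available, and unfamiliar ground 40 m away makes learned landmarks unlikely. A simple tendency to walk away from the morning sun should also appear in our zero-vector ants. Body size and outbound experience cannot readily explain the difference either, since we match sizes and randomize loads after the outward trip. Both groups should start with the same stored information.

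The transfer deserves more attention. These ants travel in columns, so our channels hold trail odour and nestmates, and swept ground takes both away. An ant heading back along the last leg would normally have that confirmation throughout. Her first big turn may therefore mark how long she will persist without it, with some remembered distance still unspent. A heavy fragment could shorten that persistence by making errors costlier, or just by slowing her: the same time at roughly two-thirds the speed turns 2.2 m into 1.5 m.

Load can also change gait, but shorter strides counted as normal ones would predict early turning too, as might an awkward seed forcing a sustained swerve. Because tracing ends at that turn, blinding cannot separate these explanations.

And what would an ant do if she had not given up? Having reversed the last channel, she would turn 90° south for the next, and our rule would score that as search onset. We could not work out from the layout whether she would do so before covering the full 3 m. It is known only from others' fieldwork on a few colonies that these ants can take up the next leg's bearing on unmarked, unfamiliar ground, commonly well short of the bend. Turns at 1.5 m and 2.2 m could therefore both belong to ants still following the route.

Our reading would be that heavy loads end the westward run sooner, with no evidence yet about when search begins. We will trace well past the first turn and test the next segment's headings in each group. A shared southward bearing would point to a switch of legs, and we will place search only where headings scatter.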